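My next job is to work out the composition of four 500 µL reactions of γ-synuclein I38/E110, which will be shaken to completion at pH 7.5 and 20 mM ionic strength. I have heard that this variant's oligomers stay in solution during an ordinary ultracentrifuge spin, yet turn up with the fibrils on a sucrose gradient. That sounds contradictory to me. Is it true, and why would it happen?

Yes, it is true. Around a third of the protein stays up after 30 minutes at 100,000g in buffer, and this oligomer-containing material reaches 50% sucrose just as fibrils do. A gradient by itself therefore exaggerates the fibril content.

I am less sure of the reason. Perhaps the oligomers are especially dense, or perhaps particles of their size and shape simply get that far when spun eight times as long. Some short pieces of fibril could be travelling with them too.

I can put the difference between the two spins to use. I will do the short one first and divide the supernatant concentration by that of an unspun aliquot to get s. Without delay, I will run the supernatant through 10–50% sucrose at 113,000g for 4 hours, with monomer and fibril markers, and check recovery. If m is the recovered share in the monomer zone, my estimates are s × m monomer, s × (1 − m) oligomer and 1 − s pelletable material.

All four reactions will get both spins, with electron microscopy of the 50% layer before I count it as oligomer.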